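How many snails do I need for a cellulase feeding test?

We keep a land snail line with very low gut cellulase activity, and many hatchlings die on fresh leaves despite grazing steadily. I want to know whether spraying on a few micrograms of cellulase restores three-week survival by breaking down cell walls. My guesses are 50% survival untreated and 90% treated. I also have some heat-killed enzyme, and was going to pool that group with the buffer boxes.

Keep those groups separate, because heat-killed cellulase is still food. Snails that struggle to open plant cells may gain a lot from a trace of exposed protein. That idea rests on limited beetle evidence, so try a small run in your snails first.

Spray five treatments with a shared wetting agent: buffer, active cellulase, heat-killed cellulase, an equal mass of albumin, and glucose to test the breakdown product. Check that the heated stock is inactive and that the active stock works in both spray and gut.

Provisionally put both protein controls midway, at 70%. For survival proportions a and b, you need about 7.85 × [a(1−a) + b(1−b)]/(a−b)² snails per treatment for 80% power at two-sided α = 0.05. That means roughly 90 for 50% versus 70%, whereas your original gap suggests fewer than 20. Try 60% and 80% too, then multiply by 1 + (m−1)ρ for m snails per box with within-box correlation ρ.

Use Cox regression clustered by box. Active against heat-killed answers your cell wall question, and albumin against buffer shows what protein alone provides.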